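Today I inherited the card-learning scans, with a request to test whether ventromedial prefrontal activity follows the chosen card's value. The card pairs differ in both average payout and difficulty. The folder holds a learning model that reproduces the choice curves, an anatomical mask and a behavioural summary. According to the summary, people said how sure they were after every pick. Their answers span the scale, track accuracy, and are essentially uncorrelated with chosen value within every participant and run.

Ordinarily I would modulate card onset by chosen value, and the weakness of that approach is that confidence usually climbs with value. Since this region also follows confidence, leaving it out can inflate the value slope. In that case I would need both variables, z-scored, competing in one model.

But that inflation requires the two to move together, and here they don't. Could the ratings just be noise? They cover the scale and track accuracy, so they appear to be doing their job. The correlation is also absent within people and runs, which is where my slopes are estimated. Confidence may explain some activity of its own, but it has no shared variation to lend to value.

I'll therefore run the standard analysis. Chosen and unchosen values go on card onset, response side on the button press, cursor movement on the rating screen, and prediction error on feedback. Then I'll average the chosen-value coefficient within the mask and test it against zero across participants. If it is reliably positive, I'll report a chosen-value effect.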